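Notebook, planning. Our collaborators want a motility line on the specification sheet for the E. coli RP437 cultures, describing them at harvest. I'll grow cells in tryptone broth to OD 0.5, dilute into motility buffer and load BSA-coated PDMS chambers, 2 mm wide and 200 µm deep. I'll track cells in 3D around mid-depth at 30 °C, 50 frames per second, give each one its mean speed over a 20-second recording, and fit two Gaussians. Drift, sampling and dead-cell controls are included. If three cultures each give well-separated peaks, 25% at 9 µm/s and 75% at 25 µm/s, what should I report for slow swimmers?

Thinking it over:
The first thing I want to know is whether 9 µm/s is really swimming. At 50 frames per second, Brownian displacement and localization error can give a nonmotile bacterium an apparent speed of that order if I simply add up raw steps. However, dead cells go through the same tracking, and the drift and sampling controls cover bulk flow and the tendency of fast cells to leave the field. Provided those controls pass, as this scenario assumes, the slow peak represents propulsion and its weight is a fair count.

Might the chamber create it? Walls alter swimming and can tether cells, but at mid-depth I am about 100 µm from either surface, many body lengths away. Oxygen shortage can slow E. coli sharply, yet a diluted suspension in a shallow, gas-permeable PDMS channel is unlikely to run out. Neither explanation fits a distinct quarter of the cells moving slowly among normal neighbours in three separate cultures.

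Then there is the short recording. Twenty seconds spans many runs and tumbles, so ordinary tumbling should mostly average out within each track and is unlikely to split one population into two clean peaks. It cannot tell me whether a slow cell stays slow for its lifetime or speeds up several minutes later. That would matter if I were claiming a stable subtype, or if the collaborators wanted to sort one out. They want a description at harvest, however, and the fraction swimming slowly at that time is the same whether or not individuals later trade places. Following cells for longer would leave that number unchanged.

I am confident enough to use the fit as it stands. The sheet will say that about 25% of swimming cells are slow, averaging 9 µm/s, with the remaining 75% averaging 25 µm/s, measured as 20-second means in motility buffer at 30 °C after harvest at OD 0.5. I will give the spread across the three cultures alongside those values.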